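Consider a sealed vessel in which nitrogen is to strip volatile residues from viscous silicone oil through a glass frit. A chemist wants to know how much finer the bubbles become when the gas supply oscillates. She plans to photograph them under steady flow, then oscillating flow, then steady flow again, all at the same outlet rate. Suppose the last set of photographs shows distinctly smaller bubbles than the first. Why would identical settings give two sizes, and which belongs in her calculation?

A reading taken after a treatment cannot be assumed to be an untreated control, because the apparatus or liquid may have changed. In sealed cells of viscous imidazolium ionic liquids with 20 µm sintered alumina, steady bubbles can be about a third smaller after oscillation than before it. Using the later value can remove half or more of the measured difference between modes. Silicone oil on glass may behave similarly, but neither the effect nor its size can be taken for granted there.

Even in the ionic liquids, the cause is open. Reverse pulses may draw liquid into the pores and narrow them, the pores may wet slowly whatever the flow, or leftover fine bubbles may pull the average down. The chemist's three means cannot distinguish these possibilities. She should proceed as follows.

1. Install a clean, dry frit and keep oscillation away from it during setup.
2. Run steady gas for the planned length of the experiment, and until any drift levels off. A decline at this stage cannot be due to oscillation. Record all baselines, with mean diameter S.
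3. Oscillate, match the outlet gas flow, and record the mean diameter P. The fractional reduction is (S − P)/S.
4. Restore steady flow at that outlet rate. For an hour, size newly detached bubbles as well as those in the bulk. Report these as a third condition, with times since switching.
5. Before repeating, drain, clean and completely dry the system, and confirm that S returns.

If new bubbles match S while bulk bubbles remain small, she need only let the oil clear. An arbitrary pause is unreliable, since no recovery time is established. She may alternate modes if size demonstrably returns to S, allowing that delay each time. Otherwise, she should calculate from the stable value recorded before oscillation, and clean and dry between runs.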